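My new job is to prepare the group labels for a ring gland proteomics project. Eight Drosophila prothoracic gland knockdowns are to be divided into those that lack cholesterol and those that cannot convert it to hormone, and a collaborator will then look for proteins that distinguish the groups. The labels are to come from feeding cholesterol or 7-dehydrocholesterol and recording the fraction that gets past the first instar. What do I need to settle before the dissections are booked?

Everything the collaborator finds will depend on my labels, and getting past the first instar cannot support them. With broad weakening of the ecdysone pathway, either sterol takes most larvae to an undersized second instar. Leftover enzyme activity probably makes enough hormone from the extra substrate for one molt. Some larvae get that far on vehicle, too. I could end up mixing these lines with real supply mutants and blurring the contrast we want.

So I need replicate vehicle and ecdysone plates alongside both sterols, plus npc1a knockdown to show that my cholesterol food works. On day 5 at 25°C, I will record stage and size. If ecdysone or the npc1a control fails, I fix that first.

From third-instar fractions I will calculate (sterol − vehicle)/(ecdysone − vehicle). A value near one means ecdysone-like rescue, but there is no validated cutoff, so I must look at the replicate spread.

I will label a line as a likely supply defect when cholesterol restores normal development. Lines that only gain small second instars will stay unassigned.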